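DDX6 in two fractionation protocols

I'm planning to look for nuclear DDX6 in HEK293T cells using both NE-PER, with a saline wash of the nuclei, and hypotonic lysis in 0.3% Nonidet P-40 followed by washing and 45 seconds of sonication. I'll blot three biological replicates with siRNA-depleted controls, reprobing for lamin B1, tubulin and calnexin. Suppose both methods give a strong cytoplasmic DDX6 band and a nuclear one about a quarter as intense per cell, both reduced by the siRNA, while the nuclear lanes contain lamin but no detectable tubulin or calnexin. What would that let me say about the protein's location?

Your siRNA control establishes that both bands are DDX6, so the remaining question is how the protein came to be in the nuclear fraction. A band a quarter as strong as the cytoplasmic one represents about 20% of the recovered total.

The first alternative I'd consider is carryover of cytosol, unbroken cells or endoplasmic reticulum attached to the nuclei. To explain the whole band, that would need to bring along about a fifth of the cytoplasmic material, which should give obvious tubulin or calnexin signals. Provided your exposures would reveal a few percent of the cytoplasmic signal, their absence makes this an inadequate explanation, especially in two differently prepared sets of washed nuclei.

DDX6 also occupies P-bodies, which could sediment without either marker. However, much of the cytoplasmic protein is diffuse, and these small granules should largely stay in suspension during a typical low-speed nuclear spin and wash. They could contribute, particularly in the harder NE-PER spin, but they would have to deliver about a fifth of all DDX6 through both procedures to account for your result. That is less likely than a real nuclear pool. Confocal sections with the same knockdown control would distinguish protein inside the nucleus from granules stuck to its surface.

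You could reasonably say that endogenous DDX6 in HEK293T cells is predominantly cytoplasmic, with a smaller nuclear pool that bulk cytosolic or endoplasmic reticulum contamination does not explain. Report it as roughly one fifth of the recovered protein, since soluble nuclear protein can escape during isolation and the share in living cells may differ. The result would not by itself establish chromatin binding, shuttling or a nuclear function.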